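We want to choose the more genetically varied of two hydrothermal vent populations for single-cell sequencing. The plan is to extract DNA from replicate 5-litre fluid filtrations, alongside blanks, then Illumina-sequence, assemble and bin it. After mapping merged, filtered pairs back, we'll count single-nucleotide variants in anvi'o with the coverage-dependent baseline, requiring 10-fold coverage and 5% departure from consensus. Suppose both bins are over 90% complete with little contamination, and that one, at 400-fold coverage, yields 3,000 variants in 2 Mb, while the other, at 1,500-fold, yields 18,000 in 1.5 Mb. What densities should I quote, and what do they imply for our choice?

Dividing variants by bin length gives 3,000 in 2,000 kb, or 1.5 per kb, and 18,000 in 1,500 kb, or 12 per kb. The question is whether anything other than biology could produce this eightfold gap.

Variant counting of this kind was built for microbial metagenomes in which reads sample many cells deeply enough to separate minor alleles from errors. Unequal depth could therefore favour the second bin, particularly with a coverage-dependent baseline. However, that baseline is stricter mainly at low coverage and has levelled off near 5% at both depths here. A 5% allele is represented by about 20 reads at 400-fold and 75 at 1,500-fold, while errors in merged, filtered pairs are typically well below 1%. Sampling will move some borderline sites across the cutoff in either direction, but cannot plausibly hide seven-eighths of the first population's variants. Vent fluid can be low in biomass, yet five litres at roughly ten thousand cells per millilitre still holds some fifty million cells, ample for sampling abundant populations.

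The method also assumes that reads mapped to a bin belong to that population. Vent fluids can contain close relatives whose reads map across, and low bin contamination does not exclude this. To erase the difference, though, such reads would have to account for nearly 16,000 of the 18,000 sites. Conserved genes and mobile elements would more likely give local clusters, visible alongside coverage spikes. Relatives similar enough to map throughout the genome would largely represent the strain diversity being sought.

The densities to quote are 1.5 and 12 single-nucleotide variants per kb, stating the 10-fold coverage and 5% thresholds. The second population has about eight times the density of variable sites and is the better choice for single-cell sequencing. Subsampling it to 400-fold should leave that ranking intact.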